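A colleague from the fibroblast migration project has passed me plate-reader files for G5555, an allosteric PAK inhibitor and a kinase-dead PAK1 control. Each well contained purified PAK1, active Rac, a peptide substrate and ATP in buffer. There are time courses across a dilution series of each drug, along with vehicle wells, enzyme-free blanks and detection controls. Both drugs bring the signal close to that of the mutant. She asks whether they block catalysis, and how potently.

A rushed verdict that this agreement is suspect would discount a sound assay. The worry belongs to living cells, where inactive PAK appears to accumulate as a scaffold and stimulate PI3K, letting drugs and mutants share a misleading migration defect. Even there the reports are mixed, and I'd need to check phospho-AKT, cortactin rings and PI3K co-inhibition in the cells concerned.

These wells hold purified components. They have no PI3K, membrane or actin, and the readout is the kinase reaction itself. Adding a PI3K inhibitor would tell me nothing, so I'll analyse the plate as usual.

After confirming from the detection controls that neither compound distorts the signal, I'll take slopes from the linear part of each time course. Percent activity is 100 × (sample rate − blank rate)/(vehicle rate − blank rate). I'll fit a four-parameter logistic curve against log concentration and report each IC50 with its uncertainty and the ATP concentration used. A dose-dependent fall in rate means that the compound inhibits PAK1 catalysis, and I can tell her so directly.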